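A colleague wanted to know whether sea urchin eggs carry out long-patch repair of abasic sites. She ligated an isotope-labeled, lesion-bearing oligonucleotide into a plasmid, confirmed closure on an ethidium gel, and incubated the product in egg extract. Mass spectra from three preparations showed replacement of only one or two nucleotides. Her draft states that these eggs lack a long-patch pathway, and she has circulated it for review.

Supercoil half the plasmid and repeat the assay beside a mock-treated half. Use gyrase and ATP for about three hours at 37°C, phenol-extract and precipitate both, and confirm supercoiling on an intercalator-free gel, since ethidium poorly distinguishes the closed forms.

Ligation left her circles relaxed. In frog egg extract, that can conceal long patches that would otherwise be the majority, and replication would simply reproduce the bias. The evidence is narrow and sea urchins may differ, so she needs both distributions. For now, she can report short patches on relaxed DNA only.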